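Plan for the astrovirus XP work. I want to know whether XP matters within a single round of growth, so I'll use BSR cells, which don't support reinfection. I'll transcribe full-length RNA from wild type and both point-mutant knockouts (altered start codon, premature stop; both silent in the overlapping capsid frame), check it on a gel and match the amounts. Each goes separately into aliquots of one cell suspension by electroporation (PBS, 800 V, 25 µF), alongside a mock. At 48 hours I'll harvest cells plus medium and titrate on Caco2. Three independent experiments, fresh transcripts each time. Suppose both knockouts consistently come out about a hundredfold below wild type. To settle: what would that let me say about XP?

That result would let me say that XP is needed for efficient production of infectious virus within a single round in BSR cells, with yield falling to about 1% without it.

Could the knockouts simply have received less RNA? Without reinfection, yield should scale roughly with the number of successfully transfected cells, so delivery would have to be around a hundredfold worse for both mutants, every time. These are transcripts of the same length, differing by point changes, checked on a gel, matched in amount and pulsed into aliquots of one suspension. Variation between cuvettes might give roughly twofold differences, and it has no reason to favour wild type across three experiments with fresh transcripts. Delivery can't account for this gap.

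The two knockouts also support each other. Both leave the capsid protein unchanged, and they disrupt XP in different ways at different positions, so an accidental effect on an RNA element is an unlikely explanation for both.

Since BSR cells don't support reinfection, the loss arises without any need for spread through the culture. Harvesting cells together with medium means I'm measuring total infectious yield, so the deficit isn't just finished, infectious virus staying inside cells. The titres don't identify the affected step, such as RNA replication, assembly or particle infectivity, so I'll word the conclusion as a roughly hundredfold dependence of single-round infectious yield on XP.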